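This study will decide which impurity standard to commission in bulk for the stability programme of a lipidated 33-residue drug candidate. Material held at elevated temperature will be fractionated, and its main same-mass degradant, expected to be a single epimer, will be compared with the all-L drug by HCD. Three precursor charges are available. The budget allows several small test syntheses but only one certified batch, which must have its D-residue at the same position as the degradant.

Select the precursor by its ability to distinguish a known central epimer from the all-L drug, and make that epimer the first test synthesis. Sequence coverage is an unsafe criterion: liraglutide is fully covered at 3+, but its central D sites emerge at 4+, as enhanced doubly charged y ions close by. Resemblance to liraglutide does not guarantee the same charge will work, or that any will.

Each charge will be screened across collision energies with 20 spectra per sample. Fragments in the b and y series will be matched within 10 ppm, separated by charge and normalised to their sum. A condition qualifies if a t-test shows a difference near the known site that is absent between separate all-L runs.

The degradant will be measured under that condition. A gain in y(n) provisionally suggests positions 33 − n and 32 − n, an offset unproven for unknowns, so both will be made at small scale.

The certified batch will be ordered only after one matches. Failed screening or a flat profile will trigger another localisation method, without excluding epimerisation.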